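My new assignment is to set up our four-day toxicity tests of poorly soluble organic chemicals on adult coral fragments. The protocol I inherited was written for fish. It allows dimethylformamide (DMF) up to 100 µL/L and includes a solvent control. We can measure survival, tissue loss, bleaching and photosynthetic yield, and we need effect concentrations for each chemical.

Would those measurements tell me if the carrier bothered a coral? They might not. *Montipora digitata* can throw out its mesenterial filaments within the allowed DMF range, while all four stay quiet at more than ten times the limit. I could approve a control full of stressed animals.

My default will therefore be saturated seawater. I will stir in excess chemical for at least 48 h, in glass at test temperature, wait at least an hour, and lift out the central 80% with a glass pipette, avoiding solids. Then I will dilute it, renew halfway through, and analyse fresh and old solutions. This suits compounds soluble at milligrams per litre. Much more hydrophobic or unstable ones may need passive dosing or flow-through.

If I am forced to use DMF, I will match it across treatments at roughly 6 µL/L or less. That figure rests on thin evidence, so I will score ejected filaments and deeply withdrawn polyps under the stereomicroscope. If solvent controls show more than seawater controls, I will cut the carrier and mark the results as possibly confounded.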